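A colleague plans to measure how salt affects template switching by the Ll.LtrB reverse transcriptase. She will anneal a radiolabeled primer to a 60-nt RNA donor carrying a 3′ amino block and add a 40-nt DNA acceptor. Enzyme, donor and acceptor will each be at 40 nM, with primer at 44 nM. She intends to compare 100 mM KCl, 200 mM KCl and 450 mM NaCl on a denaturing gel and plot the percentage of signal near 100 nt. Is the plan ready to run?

The plan needs one more lane at each salt concentration, containing everything except the acceptor.

This enzyme can finish one donor and jump to the end or interior of another, even with the amino block in place. With her substrates, those cDNAs run at about 90–110 nt, overlapping the intended product. Sequenced clones establish that they occur, although their share of the band is unknown. Her plot could therefore credit the acceptor with products that contain none of it. She should not assume the KCl reactions are safe, since switching looks similar at those lower concentrations.

I would ask her to proceed as follows.

1. Split each mixture of primed donor and enzyme in two. Give one half acceptor and the other an equal volume of buffer, and incubate them identically.
2. Run each pair on the same gel and compare the signal in the same window around 100 nt. Nothing in the acceptor-free lane can represent switching to the acceptor.
3. Where that lane has appreciable signal, excise the band from the complete reaction, then amplify, clone and sequence it.
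4. Align the reads to the primer, the acceptor and the entire donor, including its interior. Assign every segment to a source, and credit only products containing acceptor.
5. For a percentage, try multiplying each band's intensity by the fraction of its reads with a donor-to-acceptor junction. Nobody knows how accurate this adjustment is, because PCR and cloning could push the fraction up or down.

My recommendation is to go ahead with the paired lanes. Wherever the control is essentially blank at 100 nt, she can plot intensity as planned. Wherever it is appreciable, she should either sequence the complete reaction's band or mark that point as an upper bound on switching to the acceptor.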